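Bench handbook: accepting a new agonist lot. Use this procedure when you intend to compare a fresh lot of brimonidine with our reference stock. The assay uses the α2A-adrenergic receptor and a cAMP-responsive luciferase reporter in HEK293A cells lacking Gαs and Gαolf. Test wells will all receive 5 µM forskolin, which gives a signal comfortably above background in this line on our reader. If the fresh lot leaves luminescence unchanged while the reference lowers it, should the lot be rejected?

Yes. A flat cAMP reading can conceal activity when stimulation through Gs offsets inhibition through Gi/o, as happens with the ADGRA3 C-terminal fragment in HEK293T cells at 5 µM forskolin. That requires working Gs. Our line has neither Gαs nor its relative Gαolf, so no receptor can supply that opposing signal, and one forskolin concentration serves.

1. Seed one plate from a single batch of transfected cells, so that both lots meet the same receptor level.
2. Prepare matching dilution series of the two lots, holding solvent constant so that it cannot explain a difference.
3. Add agonist and 5 µM forskolin for the usual incubation. Include forskolin with vehicle, because these wells define the uninhibited signal.
4. Subtract background and calculate percent inhibition as 100 × (1 − agonist signal ÷ vehicle signal). This puts both lots on one scale.
5. Compare the curves, using the reference to show that the assay worked. Accept a lot that matches within the lab's tolerance, and reject one that stays flat.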